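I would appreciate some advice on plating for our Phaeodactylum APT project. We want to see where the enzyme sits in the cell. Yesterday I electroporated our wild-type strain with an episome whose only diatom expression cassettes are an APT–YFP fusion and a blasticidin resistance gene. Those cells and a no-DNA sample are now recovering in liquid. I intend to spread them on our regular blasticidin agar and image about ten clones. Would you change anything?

Your regular agar is fine. The time to alter the recipe in APT work is when you have just disrupted the gene and are selecting with 10 µM 2-fluoroadenine. Those plates should also contain 5 µg/ml adenine, because it appreciably improves the return of knockouts and leaves selection intact. Your episome adds a tagged copy to cells that retain both native alleles, and you are selecting with an antibiotic. There are no knockouts to help, and adenine could inhibit your transformants.

Carry on as you intended.

1. Finish your normal recovery period, then spread the cells on blasticidin at two or three dilutions.
2. Treat the no-DNA sample identically to make sure the antibiotic is working, and put a little of each sample on drug-free agar to confirm survival.
3. Restreak more colonies than you need, since expression can vary among clones.
4. Maintain the antibiotic so that the episome is retained.
5. Image the clones beside untransformed cells at the same settings, so that you can distinguish YFP from plastid autofluorescence.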